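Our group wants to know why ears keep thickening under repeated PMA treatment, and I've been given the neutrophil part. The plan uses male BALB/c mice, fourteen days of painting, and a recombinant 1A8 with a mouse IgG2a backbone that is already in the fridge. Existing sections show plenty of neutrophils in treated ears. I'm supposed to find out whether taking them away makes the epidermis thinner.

Each thickness value will come from an ear shaped by everything the injections did. With this antibody, that can include both total neutrophil loss and a monocyte increase in blood and skin. If I only confirm the loss, I could mistake compensation for irrelevance, or credit neutrophils with a difference that monocytes made.

Here is what I'll do.

1. I'll run PMA-painted isotype controls matched to each antibody I use.
2. I'll draw blood before starting, then 24 hours after and immediately before each subsequent injection, including a draw 24 hours after the first. Ears come off on day fourteen.
3. Since bound 1A8 obscures Ly6G, I'll find neutrophils among live CD45+ CD11b+ cells as Siglec-F-negative and Ly6C-intermediate, adding CD115-negative for blood. I'll count CD115-positive blood monocytes and Ly6C-high ear monocytes.
4. I'll express both as cells per microliter or per ear and estimate their ratios to control, with confidence intervals. Removing a fraction f of leukocytes would raise other percentages by a factor of 1/(1−f) without adding a single cell.
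5. I'll require neutrophils to stay low and monocytes to hold steady in both places, allowing for control variation. An imprecise estimate can't demonstrate steadiness.
6. If monocytes climb, I'll withhold my conclusion and redo the experiment with rat 1A8, confirming that they stay level this time. Its weaker depletion may fade over two weeks. If either check fails, I'll move to genetic neutropenia and count again.

Thinner epidermis under both regimens would support a neutrophil contribution. Unchanged epidermis under both would oppose one, provided ear neutrophils fell substantially each time. Thinning with rat antibody alone would suggest compensation, whereas thinning with murinized antibody alone would remain unexplained.

This concern rests on little evidence, and nobody should read it as proof that monocytes alter thickening. If our BALB/c counts are stable, I can skip the repeat.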